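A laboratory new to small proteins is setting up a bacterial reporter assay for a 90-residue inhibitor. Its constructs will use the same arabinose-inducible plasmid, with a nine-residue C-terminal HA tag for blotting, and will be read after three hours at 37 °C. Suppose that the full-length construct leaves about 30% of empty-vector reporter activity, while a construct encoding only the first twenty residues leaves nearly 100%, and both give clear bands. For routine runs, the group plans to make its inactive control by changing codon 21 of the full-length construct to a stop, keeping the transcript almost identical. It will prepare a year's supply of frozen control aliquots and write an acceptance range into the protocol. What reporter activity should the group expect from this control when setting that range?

Can I simply borrow the value of nearly 100% from the short construct? Both constructs encode the same twenty inhibitor residues, so it is tempting, but I need to check whether they really make the same products.

What does the stop construct make? Translation ends before the C-terminal HA tag, giving a bare twenty-residue peptide. The tested version had 20 + 9 = 29 residues, so the tag was 9/29, or about 31%, of its length. The untagged peptide has never been tested.

Could the tag have hidden activity? It adds acidic and aromatic residues and removes the free carboxyl group at residue 20, which could alter binding or localization. The full-length protein tolerates HA, but there the tag sits 90 − 20 = 70 residues farther along. If the inhibitory region is N-terminal, an adjacent tag could block it.

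Does the clear band settle that? It shows that the tagged peptide accumulates, but says nothing about the bare peptide's activity. The bare peptide may well be degraded faster, which would favor inactivity, but an HA blot cannot detect it.

Could the retained downstream sequence matter? An internal start could yield an active fragment, or the RNA itself could inhibit, and the short construct tests neither. Nothing here points to either, so I regard them as smaller risks. Polarity from the early stop should not affect a separately transcribed reporter, and arabinose and incubation conditions are shared with the empty vector.

What, then, do I expect? My best estimate is near 100% of empty-vector activity, because most fragments this short are inactive or unstable. I am only moderately confident, since losing the tag could uncover inhibition, conceivably approaching the full-length 30%. Before freezing a year's supply, I would run the actual stop construct beside the empty vector and both tagged constructs in three independent experiments. If it matches the empty vector, I would set the initial range from its measured mean and scatter, and if it inhibits, I would reject it as the inactive control.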